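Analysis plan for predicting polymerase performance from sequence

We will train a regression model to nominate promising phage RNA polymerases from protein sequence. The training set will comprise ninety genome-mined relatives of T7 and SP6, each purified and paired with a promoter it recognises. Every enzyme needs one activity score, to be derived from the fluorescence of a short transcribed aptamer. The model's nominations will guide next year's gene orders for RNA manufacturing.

Each score arises from an enzyme working in a particular buffer. Some such polymerases yield roughly two to six times more aptamer fluorescence at pH 6.5 than at 7.5, and little of that advantage remains at 7. Training only on standard-buffer readings would therefore teach the model understated scores. We will measure all ninety at both 6.5 and 7.5, using a buffer that holds each value, and train on each enzyme's higher reading. Because brighter signal need not mean more product, nominees will enter manufacturing only after a denaturing gel comparison of full-length target RNA at both values.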